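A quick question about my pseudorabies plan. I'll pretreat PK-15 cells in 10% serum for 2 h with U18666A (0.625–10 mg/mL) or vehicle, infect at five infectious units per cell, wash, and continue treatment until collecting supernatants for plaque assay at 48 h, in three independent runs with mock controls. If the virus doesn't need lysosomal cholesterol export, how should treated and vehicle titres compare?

The comparison depends on U18666A blocking NPC1-mediated cholesterol export while leaving the cells able to make virus, so the dose needs checking first. With a molecular weight of about 424 for the hydrochloride, 0.625–10 mg/mL corresponds to roughly 1.5–24 mM. Cholesterol export is normally blocked at a few micromolar or less, around 1–2 µg/mL. Even the lowest planned dose is therefore hundreds of times the usual working concentration.

U18666A is a cationic amphiphile that accumulates in acidic compartments and partitions into membranes. At millimolar concentrations it can be expected to disrupt lysosomes and other membranes, and the highest doses may not stay dissolved in medium. Binding to 10% serum will reduce the free concentration, but it would need to remove about 99% or more even at the lowest dose to approach a tolerable range. That is implausible when the medium contains only a few tens of micromolar albumin. Extensive PK-15 death is likely well before 48 hours, possibly beginning during pretreatment.

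Dead or badly damaged cells produce little virus, whatever its cholesterol requirements. Drug at these levels could also damage the viral envelope directly, adding to the loss of plaques. Infecting at five units per cell cannot compensate, and virus-induced damage would obscure the toxicity in infected wells.

As written, treated titres should be far below vehicle titres, possibly undetectable, even if the virus has no need for lysosomal cholesterol export. Check whether the intended unit was µg/mL, since 0.625–10 µg/mL is a sensible range of about 1.5–24 µM. Use that range, measure viability in uninfected drug-treated cells over the full 50-hour exposure, and confirm cholesterol accumulation with filipin. Only at doses that block export while sparing the cells should an export-independent virus give titres similar to vehicle.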